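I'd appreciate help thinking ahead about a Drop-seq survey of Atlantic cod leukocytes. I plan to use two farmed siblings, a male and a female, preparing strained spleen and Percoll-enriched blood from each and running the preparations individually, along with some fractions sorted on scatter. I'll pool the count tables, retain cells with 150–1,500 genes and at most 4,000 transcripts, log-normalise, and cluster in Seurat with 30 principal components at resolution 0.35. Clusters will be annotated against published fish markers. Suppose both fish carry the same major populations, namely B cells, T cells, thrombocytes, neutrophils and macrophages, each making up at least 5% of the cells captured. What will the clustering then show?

You should see the five populations separate by lineage, with both fish contributing to each. These cells differ in many abundant transcripts, so even shallow Drop-seq profiles can distinguish them, and a 5% share of a few thousand cells is ample. Expect immunoglobulin and cd79 in B cells, T-cell receptor and cd3 genes in T cells, itga2b in thrombocytes, granule enzymes in neutrophils, and csf1r and cathepsins in macrophages.

What could undo this is pooling separate runs without batch correction, since cells might then group by fish or preparation. That would require run, sex or individual differences to rival the differences between lineages. With siblings processed on one platform, that is unlikely. Such effects usually shift cells within a lineage, and a resolution of 0.35 favours broad groups. At worst, an abundant population might divide into neighbouring clusters that carry the same identifying markers, which you would recognise by colouring the plot by sample.

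Spleen, blood and sorted fractions will contribute unevenly to the clusters, as they should given their different compositions. You may also get more than five clusters, including nucleated erythrocytes and subdivisions of B or T cells.

The straightforward expectation therefore holds, and you should recover all five major populations as recognisable clusters, or small groups of related clusters, shared by the male and the female.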